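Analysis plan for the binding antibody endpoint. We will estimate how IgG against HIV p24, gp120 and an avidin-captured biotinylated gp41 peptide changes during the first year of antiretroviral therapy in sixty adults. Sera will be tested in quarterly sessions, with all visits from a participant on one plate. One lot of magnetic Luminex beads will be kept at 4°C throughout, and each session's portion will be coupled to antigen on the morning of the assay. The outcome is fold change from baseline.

Fold changes will be analysed in the standard way, with no adjustment for bead age. Storage drift is a concern when beads already carrying HIV or SIV antigens spend weeks refrigerated, which can raise or lower their signals, most notably with biotinylated antigens. In this design, the stock held for months is uncoupled and is stored as its manufacturer recommends. Coupled beads are used within the day, so frozen aliquots and a storage comparison are unnecessary. Each participant's visits also share one coupling and one plate.

Every plate will include blanks and a dilution series of freshly thawed reference serum. Median fluorescence will be background-subtracted and converted to relative antibody units using the curve for the corresponding antigen. Samples outside the quantifiable range will be repeated at a suitable dilution, together with their baseline, and plates failing routine control criteria will be rerun.

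For each antigen, log antibody level will be modelled with visit as a fixed effect and participant as a random effect. We will report geometric mean fold changes from baseline with 95% confidence intervals.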